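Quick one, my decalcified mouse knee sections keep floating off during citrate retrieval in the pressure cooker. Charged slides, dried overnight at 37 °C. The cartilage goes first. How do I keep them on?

The pressure cooker is the likeliest culprit, so I'd switch to citrate pH 6 in a 60 °C water bath overnight. Cartilage grips glass poorly and swells when boiled, and drying at 37 °C alone often won't hold it.

For the next run:

1. Bake the slides. Drain them upright, dry flat overnight at 37 °C as you do now, then give them 1 to 2 hours at 60 °C before dewaxing. You can do this with sections you've already cut.

2. Retrieve gently. Use a sealed jar for 12 to 16 hours, with plenty of buffer to cover evaporation, and let it cool before moving the slides. Wash without squirting the tissue or shaking hard.

3. Get the cartilage flat. Cut at 4 to 5 µm with a fresh blade and float on clean distilled water at 40 to 42 °C until the wrinkles go. Leave out gelatin and other bath additives, which interfere with the slide's charge.

4. Check the blocks if lifting continues. Gritty cutting suggests incomplete decalcification, and adult knees usually need about two to three weeks in 10 to 14% EDTA. Soft, greasy marrow points to poor infiltration and calls for longer processing.

To find out quickly, bake a few spare serial sections and compare the pressure cooker with overnight retrieval, including a known positive tissue in each. Judge signal as well as attachment, since some antibodies stain more weakly after gentle heat. If yours does, try 80 °C for 1 to 2 hours. Tris-EDTA at pH 9 tends to make lifting worse.

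If they still come off, use a stronger adhesive slide, such as Superfrost Plus Gold or a chrome alum gelatin coating, or replace heat with enzyme retrieval. Proteinase K at 10 to 20 µg/mL for 10 to 15 minutes at 37 °C is a reasonable start. For matrix targets such as collagen II, pepsin or hyaluronidase often works better than heat anyway.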